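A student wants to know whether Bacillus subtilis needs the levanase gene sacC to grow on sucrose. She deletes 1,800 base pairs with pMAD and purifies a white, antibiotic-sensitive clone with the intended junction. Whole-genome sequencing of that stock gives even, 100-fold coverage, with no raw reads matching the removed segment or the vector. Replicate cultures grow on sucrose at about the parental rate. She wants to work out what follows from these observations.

A verdict drawn from the junction alone would confuse loss from one site with loss from the cell. Whether that matters here follows from how each measurement arises.

Write the total number of target copies as T = L + E, where L counts copies at the native locus and E counts those elsewhere. A knockout requires T = 0.

Flanking primers sample the native site, so a correct junction establishes L = 0. Colony color and drug sensitivity depend on vector markers and leave E unknown. Because pMAD construction can leave a displaced copy even from a single-copy parent, one would normally test for any remaining copy by PCR with both primers inside the deleted segment.

Genome reads, however, arise from DNA wherever it lies. The expected depth over the segment is roughly T times the genomic depth, so one surviving copy would give about 100-fold coverage. This student has no matching reads, which gives T = 0 and therefore E = 0.

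Internal PCR is unnecessary. She can accept the knockout and report that sacC is dispensable for growth on sucrose under her conditions.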